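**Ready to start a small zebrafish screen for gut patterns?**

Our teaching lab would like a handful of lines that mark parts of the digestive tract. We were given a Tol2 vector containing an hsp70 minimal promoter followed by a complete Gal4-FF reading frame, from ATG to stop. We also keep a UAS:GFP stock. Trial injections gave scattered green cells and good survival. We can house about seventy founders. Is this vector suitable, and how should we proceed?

**Best answer**

Yes, use it as it is. The design in which Gal4-FF causes trouble is a gene trap whose Gal4 has no start codon. The activator is then produced only as a fusion, at the trapped gene's own level, and probably stays too weak to detect. A small screen can come up empty, which is why such traps should default to Gal4-VP16 and test anything weaker against it.

Your reading frame has its own ATG, behind a minimal promoter. This is an enhancer trap that makes free Gal4-FF, which works well, so the ordinary procedure applies.

1. Inject one-cell embryos with about 25 pg of plasmid and 25 pg of transposase mRNA. Include some eggs from your UAS:GFP stock so you can confirm that each session worked.
2. Inspect the embryos over the first few days and remove malformed ones. Expect patchy fluorescence in reporter carriers, because injected fish are mosaic.
3. Raise healthy larvae to adulthood, allowing for some losses on the way to seventy.
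4. Cross each founder to UAS:GFP. Examine plenty of offspring, since only a small share may inherit a given insertion.
5. Look again at about five days, when the gut is well formed. Compare with reporter-only larvae, because yolk and gut contents can fluoresce by themselves. Keep the temperature steady, since this promoter responds to heat.
6. Raise offspring with useful patterns and outcross them until each pattern segregates as a single insertion.
7. Map the insertions by inverse PCR. You do not need an in-frame fusion, and the responsible enhancer may lie some distance away.
8. Record how many founders give useful patterns in the first crosses, and use that rate to decide whether to inject more.

Nothing here calls for recloning with a stronger activator.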